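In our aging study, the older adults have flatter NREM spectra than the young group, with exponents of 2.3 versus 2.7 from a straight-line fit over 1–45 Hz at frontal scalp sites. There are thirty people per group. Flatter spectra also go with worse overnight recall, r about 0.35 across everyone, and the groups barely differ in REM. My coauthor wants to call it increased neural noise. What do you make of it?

The flattening is plausible and matches earlier aging reports, but "neural noise" is an interpretation that a scalp slope can't establish. I'd check these first, in order:

1. Older adults have smaller slow waves and fewer spindles, especially frontally, and losing low-frequency power flattens a straight-line fit. Refit with specparam, checking for a knee, and compare 1–20 with 30–45 Hz. A difference confined to the low range favors this explanation, as does your similar REM.

2. The older group probably has less N3, so pooled NREM compares different states. Analyze N2 and N3 separately, excluding arousals.

3. Muscle activity lifts the high end and largely disappears in REM, which also fits. Check whether exponents track chin EMG or apnea severity, and refit the quietest epochs.

4. The recall correlation could simply reflect two groups differing on both measures. Regress recall on exponent plus group, then add slow-wave activity. With thirty per group, expect wide intervals.

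The quickest start is to overlay the group spectra in absolute power on log-log axes and see which end separates. If the effect survives these checks, offer noise as one possibility in the discussion, and address why it spares REM. Either way, I'd call the result "a flatter NREM spectrum in older adults."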